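Without the wall-cutting enzyme Cht3, Candida yeast cells grown in rich broth stay attached to their daughters. A cytometer records each cluster as one unusually bright cell, so numbers read low and signal per cell reads high. Growing the yeast on a nutrient-poor agar separates them, although nobody knows why.

Microscopists counting fluorescent silica nanoparticles in cells have similar trouble. Serum prevents large clumps, probably by coating the particles, but even a small spot may conceal several, so spots and particles must be reported separately. Both instruments see one object wherever they cannot see a boundary.

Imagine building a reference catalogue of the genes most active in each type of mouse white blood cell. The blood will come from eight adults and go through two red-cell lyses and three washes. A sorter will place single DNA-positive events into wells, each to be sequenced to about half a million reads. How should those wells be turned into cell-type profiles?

A sorted event is another object that may hold more than one thing, with all its contents assigned to a single owner. The DNA stain reveals the white cell's nucleus but says nothing of a small red cell, which has none, travelling beside it. The well is then like the microscopist's spot, and the catalogue could list the passenger's haemoglobin among a lymphocyte's leading products.

Unlike the yeast clusters, this problem outlasts careful preparation, so the analysis has to accommodate it. Limited evidence suggests that about two in five acceptable wells can carry haemoglobin RNA, in distinct tiers that probably reflect co-sorted red cells. Give every well a score, the mean of log(normalised counts per million + 1) for Hba-a1, Hba-a2, Hbb-bs and Hbb-bt, and divide the scores at any valleys in their histogram. Retain wells with a clear white-cell identity and enough other reads. Then include the tier, or the score if no tiers emerge, as a covariate when comparing cell types, and confirm each profile in the globin-free wells.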